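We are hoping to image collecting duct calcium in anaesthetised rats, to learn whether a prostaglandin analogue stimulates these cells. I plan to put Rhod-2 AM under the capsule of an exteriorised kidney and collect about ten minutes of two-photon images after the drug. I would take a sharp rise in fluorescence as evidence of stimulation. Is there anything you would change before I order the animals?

I would add a pilot, because two problems are known in mice. Subcapsular Rhod-2 AM scarcely labels their collecting ducts, even alongside sulfinpyrazone. Also, in C57BL6-background mice under ketamine/xylazine, some loaded duct cells give unprompted peaks of around threefold. Rats may differ, but either problem would undermine your reading.

Start with the route that works in mice. Micropuncture a superficial tubule or its surrounding interstitium with a tip of about 2 µm, and infuse 10 µM dye at 5–10 nl/min for 15–20 minutes. Check that the duct cells themselves are labelled and that tubular flow is preserved.

Then record bright cells for ten minutes, inject vehicle, and continue for another ten. Express nuclear fluorescence as background-subtracted F/F₀, taking F₀ from quiet stretches. This will show what rat ducts do without your analogue. Close with local ATP to see whether quiet cells can report a rise.

Order the pilot animals first. Once labelling is confirmed, use the same matched windows for the drug, and require a change in peak size or frequency beyond that in vehicle rats.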